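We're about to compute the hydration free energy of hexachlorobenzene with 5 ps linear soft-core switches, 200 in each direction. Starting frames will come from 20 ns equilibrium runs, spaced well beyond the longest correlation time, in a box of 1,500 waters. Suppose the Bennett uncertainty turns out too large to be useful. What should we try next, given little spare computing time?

Most people would blame correlated starting frames, but your spacing takes care of that.

Consider what has to happen during each switch: an occupied region must empty almost at once. When a control moves faster than the system can reorganize, the old arrangement persists too long and then collapses irreversibly. The outward and return journeys pass through different configurations.

For you, the persistent arrangement is water sitting where the ring and chlorines are appearing. Its late expulsion drives insertion work up and away from the negated removal work. Bennett's method depends on their overlap, so extra switches could use up your allocation for little gain.

I would next make the coupling respond to the delay. Leave soft-core on and add enveloping distribution sampling, with a negative s and an offset that moves. Trapped water keeps the energy difference above the offset, which strengthens the coupling and empties the cavity earlier.

Call the decoupled state A and the coupled state B. Evaluate ΔU = U_B − U_A over your equilibrium frames, using the same energy definitions as in the switches, to get means μ and standard deviations σ. Your offset is E(λ) = (1−λ)μ_A + λμ_B, and a starting s is −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Accumulate work with the offset's contribution included, then add E(1) to the free energy. Plot the nearest solute–water distance against λ, where the gap between directions should shrink. If the works still barely overlap, extend the switches to 10 ps.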